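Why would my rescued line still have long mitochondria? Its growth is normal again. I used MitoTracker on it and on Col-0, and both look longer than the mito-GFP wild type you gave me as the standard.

Your line may well be fully rescued. MitoTracker Red can make Arabidopsis mitochondria look longer than a fluorescent protein marker does, which would explain why Col-0 looks long too. The mito-GFP line is the better guide to native length, but it isn't a fair standard for stained samples. The comparison that counts is your rescued line against Col-0, stained side by side.

The likeliest cause is the dye, though solvent and time submerged can also change mitochondrial shape. Try 50 to 100 nM MitoTracker for 15 to 20 minutes in growth medium, with DMSO at 0.1% or less, but test even this dose as below. Rinse, mount with a spacer and image within ten minutes, because oxygen shortage under a coverslip can elongate mitochondria. Next comes imaging: a saturated signal merges neighbours, and slow scans stretch moving ones. Keep below saturation and use half a second per frame or less. Finally, the GFP line could really have shorter mitochondria because of its background or reporter expression, or you may be comparing different cell types.

The quickest test is to stain the mito-GFP line with a red MitoTracker and image both channels, alongside mock-treated and untreated seedlings. If the GFP shapes lengthen only with dye, the dye is responsible, so reduce the dose and time and retest. Lengthening in the mock too implicates handling. If only the red channel looks long, check the imaging settings and nonspecific staining. If both stay short while Col-0 is long, the lines themselves differ.

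Then stain Col-0, the rescued line and the original mutant together. Measure the same root zone, blind to genotype, in about ten seedlings each, and treat the seedling as your replicate. If the rescued line matches Col-0 and the mutant is clearly different, you have your rescue. If it remains longer than Col-0, check transgene expression and another independent line, since growth can recover before morphology does. Should staining stay unreliable, or you need native lengths, cross the same reporter into all three and image them unstained.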